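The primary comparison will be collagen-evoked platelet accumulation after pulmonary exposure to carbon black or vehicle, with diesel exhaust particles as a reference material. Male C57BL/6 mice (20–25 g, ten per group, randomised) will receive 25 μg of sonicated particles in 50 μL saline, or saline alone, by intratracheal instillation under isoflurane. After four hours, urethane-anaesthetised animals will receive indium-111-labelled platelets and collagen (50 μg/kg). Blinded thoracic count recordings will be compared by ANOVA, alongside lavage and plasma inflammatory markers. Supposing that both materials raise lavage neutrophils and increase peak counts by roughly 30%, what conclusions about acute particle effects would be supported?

If I imagine this conclusion proving wrong despite clean controls, I first suspect delivery, since a saline group cannot tell me where the particles landed. A bolus deposits more patchily and centrally than an aerosol. To undermine the comparison, though, it would have to largely miss the lung or cause the response itself. A 50 μL volume ordinarily reaches distal mouse airspaces, the neutrophils show that the lung responded, and the controls receive the same liquid and anaesthetics. The route limits extrapolation to inhaled doses, but is unlikely to create the difference.

I also wonder what the thoracic probe cannot distinguish. Inflamed lungs might hold more labelled platelets before any collagen arrives. That would have to explain a 30% larger peak, yet only a modest share of circulating platelets sits in the lung, and the collagen response is a rapid rise from each animal's own baseline. Reading it that way removes most static pooling. Inflamed vessels could still retain aggregates more readily, but that would be a real increase in accumulation, with its mechanism left open.

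I would conclude that 25 μg of instilled carbon black causes acute airway inflammation and enhances collagen-evoked pulmonary platelet accumulation by roughly 30% at four hours in male mice, as does diesel exhaust particulate, provided the vehicle comparisons are statistically supported. This suggests that diesel's rich organic coating is not required for such an effect. It would not establish that the materials are equally potent, that inflammation causes the platelet response, that platelets are intrinsically more reactive, or that ambient exposure does the same.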